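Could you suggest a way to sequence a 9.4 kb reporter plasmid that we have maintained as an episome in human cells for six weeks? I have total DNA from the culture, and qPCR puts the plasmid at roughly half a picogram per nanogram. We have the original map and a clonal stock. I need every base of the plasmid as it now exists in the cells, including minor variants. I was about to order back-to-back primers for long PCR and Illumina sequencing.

Order primers that face each other, with their 5′ ends about 130 bp apart, and amplify with PrimeSTAR GXL. Choose unique, nonoverlapping sites, leaving roughly 85 bp between the 3′ ends.

You might expect the short amplicon to take over, but this enzyme also makes a product that runs around the whole plasmid and across those 130 bp again. It contains an internal copy of each primer site. Your back-to-back pair would amplify only slightly better and would replace about 50 bases with oligo sequence, hiding any variants there.

1. Set up 10 µL reactions with GXL buffer, 0.25 U of enzyme, 200 µM dNTPs, 0.25 µM of each primer and 1-2 ng of your DNA. Amplify the clonal stock too, and include an outward-facing pair as a control.
2. Heat at 98°C for 30 seconds. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
3. Expect two bands on 0.7% agarose, and purify the one near 9.5 kb. If it is weak, titrate the template and lengthen the extension.
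4. Sequence it, assemble de novo and merge the duplicated ends.
5. Trim terminal primer sequence. Call each primer site from reads extending past that primer's 5′ end, because these represent the internal copy.
6. Map the reads back and inspect abrupt depth changes outside the overlap for deletions.
7. Set the variant threshold from your clonal stock. Using bases above Q30, 0.5% is reasonable if control errors stay below 0.3%.

Recovery of variants under the primers follows from the geometry but has not been directly tested. The short product might also carry oligo sequence into internal copies, so confirm mixed calls there with a separate flanking amplicon. Finally, the long band does not prove that your plasmid remains circular, since tandem integrated copies would give it too.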